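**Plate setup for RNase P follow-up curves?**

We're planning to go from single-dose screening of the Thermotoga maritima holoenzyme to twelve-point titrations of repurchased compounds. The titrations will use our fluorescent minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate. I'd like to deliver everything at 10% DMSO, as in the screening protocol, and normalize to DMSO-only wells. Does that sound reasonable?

Yes. DMSO becomes a concern with this enzyme when follow-up moves to a pre-tRNA mimic in lower magnesium and salt. Experience there puts tolerance at just 2% or so, and normalizing to vehicle hides the activity lost above that.

Your titrations stay with the minihelix in the high-salt buffer, where cleavage is undiminished up to 30% DMSO. You are comfortably within that range and have no reason to change solvents. Make the dilutions in DMSO, hold every well at 10%, normalize to your DMSO-only wells and fit the curves as planned.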